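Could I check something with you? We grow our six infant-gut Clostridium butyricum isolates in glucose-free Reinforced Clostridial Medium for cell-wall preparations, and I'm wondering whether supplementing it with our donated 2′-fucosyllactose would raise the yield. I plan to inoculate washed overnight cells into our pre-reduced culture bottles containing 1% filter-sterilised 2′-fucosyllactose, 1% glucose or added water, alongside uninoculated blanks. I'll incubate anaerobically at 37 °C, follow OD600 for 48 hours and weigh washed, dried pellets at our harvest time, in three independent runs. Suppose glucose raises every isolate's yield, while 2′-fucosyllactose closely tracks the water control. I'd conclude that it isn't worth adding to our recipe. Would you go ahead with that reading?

The decision in front of us is whether this supplement gives more cell material from these six isolates in this medium, so let's look for ways a real benefit could be hidden.

Reinforced Clostridial Medium is rich even without glucose. It has peptone, extracts and usually a little starch, which C. butyricum can ferment, so the water control should grow. If that background already took the cultures to their limit, no added sugar could help. But glucose raises every isolate's yield, which shows that there is room for improvement and that we can detect it.

Could we have damaged the sugar or given it too little time? Filter sterilisation avoids heat degradation, and 1% supplies roughly as much carbon as the glucose does. Even using only part of the molecule should give some gain. Washing the inoculum removes residual glucose that might repress the necessary enzymes, and 48 hours leaves a fast grower ample time to induce them. Anything slower would hardly help at our harvest time.

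Optical density can mislead when clostridia store granulose, sporulate or lyse, but we also have washed dry weights, and the curves would reveal an earlier peak that had disappeared by harvest. Dry weight isn't exactly wall mass, yet a useful gain in wall material with neither measurement moving seems unlikely.

Finally, these organisms might benefit from 2′-fucosyllactose in the infant gut, where neighbours can release lactose and fucose from it, and other strains might use it directly. That would matter for a claim about the species or its ecology, but our conclusion concerns only the pure cultures and recipe we tested.

I would go ahead with the plan and that reading. Given the result you describe, I'm confident there is little risk of missing a worthwhile yield gain by leaving 2′-fucosyllactose out.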